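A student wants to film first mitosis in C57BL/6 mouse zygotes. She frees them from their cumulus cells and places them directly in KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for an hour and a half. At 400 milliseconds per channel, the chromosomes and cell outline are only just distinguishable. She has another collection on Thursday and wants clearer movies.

**1. Most people would first add dye or turn up the laser. What should she try instead?**

She should take off the zona pellucida before staining, since extra dye or light can upset division. Removal is reported to boost zygote labeling considerably, even for such small molecules. She should place a few embryos in acid Tyrode's, watch without interruption, and recover them as the coat dissolves. After immediate, gentle passage through several KSOM drops, she can stain as before, with no oil overlay.

**2. Can she keep her 400-millisecond exposure?**

She cannot assume so. It was chosen for dim, intact embryos and could saturate brighter ones while illuminating them unnecessarily. She should retest on zona-free zygotes, allowing headroom for metaphase chromosomes.

**3. How much improvement should she expect?**

No figure is established, because the evidence is a qualitative report from one laboratory, limited to mouse zygotes. She can stain siblings with and without the zona in parallel and image them at identical, unsaturated settings. For each channel, gain = (zona-free intensity − background) ÷ (intact intensity − background).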